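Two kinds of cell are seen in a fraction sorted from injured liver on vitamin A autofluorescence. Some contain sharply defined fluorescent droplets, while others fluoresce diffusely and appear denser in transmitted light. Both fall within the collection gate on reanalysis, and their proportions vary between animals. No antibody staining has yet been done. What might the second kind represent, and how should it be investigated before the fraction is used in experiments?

My best bet is damaged stellate cells, especially if the liver is fatty and fibrotic. Among enlarged, droplet-rich stellate cells, those with the highest side scatter tend to emerge opaque and diffusely fluorescent. Whether they are dead, or injured by sorting, is uncertain. Next come Kupffer cells or recruited macrophages carrying lipofuscin and ingested retinoid, then droplet-poor activated stellate cells, small or damaged hepatocytes and doublets. Reanalysis only confirms that they meet the gate, so it cannot establish identity or integrity.

I would investigate in this order:

1. Compare the two kinds under the microscope, before and after sorting. Retinoid fluoresces blue under UV and fades within seconds, whereas lipofuscin persists and also appears green and red. Hepatocyte flavins and hypertrophied stellate cell droplets also fluoresce green.

2. Plot fluorescence against linear side scatter, preferably from the 561 nm laser to avoid droplet fluorescence. Test-sort medium and high scatter bands, scoring 100 to 200 cells each for distinct droplets.

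3. Stain an aliquot for CD45, F4/80 (in mouse) and CD31, with Fc block and a far-red viability dye. Avoid DAPI, which overlaps with retinoid, and include unstained and fluorescence-minus-one controls. CD45 and F4/80 positivity supports macrophages, while CD31 suggests endothelium.

4. Image the sorted subsets with a nuclear stain, since a stellate cell with an attached macrophage can pass as one double-positive cell. Stain for desmin or PDGFR beta, adding alpha smooth muscle actin for activation.

5. Confirm by qPCR for Lrat, Des, Col1a1, Adgre1, Clec4f, Pecam1 and Alb. Include several injured animals and an uninjured control, and remember that recruited macrophages may lack Clec4f.

If opaque cells dominate the high band, cap side scatter and collect the medium band. Perhaps only half will be intact even then, so sort extra, recheck and use them that day.

If they are contaminants, add a CD45 and CD31 exclusion channel and tighten the singlet gate. Hepatocytes are reduced by two spins at 50 g for three minutes, keeping the supernatant. If they are intact activated stellate cells, keep them or collect them separately, because discarding them biases the sample towards quiescence.

Until this is settled, record the proportions for each animal, as changing composition could easily masquerade as a treatment effect.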